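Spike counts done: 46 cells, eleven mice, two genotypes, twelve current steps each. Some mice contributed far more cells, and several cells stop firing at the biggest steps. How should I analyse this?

Use a mixed model of spike count with genotype, current and their interaction as fixed effects, and cells nested within mice as random effects. This handles the unequal sampling and respects that your genotype comparison rests on eleven animals.

In R, I'd start with glmmTMB, using spikes ~ genotype * factor(current) + (1 | mouse/cell) and a negative binomial family. Treating current as a factor lets the curve fall at large steps. Check the fit with DHARMa, add a random current slope if the data support it, and switch to Conway-Maxwell-Poisson if counts are underdispersed. Test the overall genotype effect and interaction before any corrected comparisons at individual steps.

Keep the cells that stop firing, but inspect their traces. Shrinking spikes on a depolarised plateau indicate depolarisation block, so those low counts are real and could be your phenotype. Exclude only for failed recording quality, ideally blind to genotype. Also report rheobase, initial slope, maximum count and the proportion entering block, which separate sensitivity to current from the ability to sustain firing.

Plot each mouse's mean curve with the genotype averages on top. As a check, or a fallback if the model won't converge, sum each cell's spikes across steps, average within mouse and compare those eleven values with Welch's t-test.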